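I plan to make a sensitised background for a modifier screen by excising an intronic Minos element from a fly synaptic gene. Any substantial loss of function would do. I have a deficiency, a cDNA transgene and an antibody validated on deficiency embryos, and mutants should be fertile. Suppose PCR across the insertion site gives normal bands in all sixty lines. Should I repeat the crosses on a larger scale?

Not yet. You would be dismissing a whole collection on a single pass-or-fail property. When a rule is drawn from familiar examples, its mistakes fall on the genuine cases that look least familiar. Database users meet this when they delete every gene-function category marked "not in plants", along with its subcategories, and lose real plant functions filed under animal headings.

Your rule recognises sizeable deletions beside the insertion. Tiny or distant changes all read as wild type, so you could throw out the very background you need. A Minos line can have no detectable protein although the element is gone and the exons are intact. Damage to intronic regulatory sequence is a possible explanation, but the evidence is thin and the frequency unknown.

Stain all sixty, as homozygotes or over the deficiency, alongside positive and null controls. Measure unsaturated images, subtract background, and keep lines reproducibly below the range of your positive controls. Confirm that they fail to complement the deficiency and that the cDNA rescues them. Then sequence the entire locus, including introns, against the parental chromosome. Keep a genetically confirmed allele even if its sequence looks harmless.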